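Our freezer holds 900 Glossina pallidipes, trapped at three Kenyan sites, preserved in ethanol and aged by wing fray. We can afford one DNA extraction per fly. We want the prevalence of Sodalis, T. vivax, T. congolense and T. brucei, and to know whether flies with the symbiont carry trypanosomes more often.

Spend that extraction on the head and proboscis. The reason follows from how flies feed.

Swallowed trypanosome DNA reportedly lasts up to eight days in abdomens and one day in heads. With meals four days apart, an abdomen records two meals, while a head averages a quarter of one. Multiply by the share of meals containing parasites:

Residue positivity ≈ infected meal fraction × detection days / feeding interval.

If that share is 6%, whole flies could show 12% positivity without any infection, against 1.5% for heads.

Remove each head with a fresh blade, crush it frozen and purify the DNA. Run ITS1 PCR for trypanosomes and haemolysin PCR for Sodalis. All four organisms are detectable there, including T. brucei, which can reach several percent although dissected glands are typically under 1% positive. Fit a logistic regression for each trypanosome on Sodalis, sex, age and site.

Call the result a proxy, since midgut-only infections are missed and transmissibility is unproven. The clearance evidence is thin, so keep the bodies for paired checks.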